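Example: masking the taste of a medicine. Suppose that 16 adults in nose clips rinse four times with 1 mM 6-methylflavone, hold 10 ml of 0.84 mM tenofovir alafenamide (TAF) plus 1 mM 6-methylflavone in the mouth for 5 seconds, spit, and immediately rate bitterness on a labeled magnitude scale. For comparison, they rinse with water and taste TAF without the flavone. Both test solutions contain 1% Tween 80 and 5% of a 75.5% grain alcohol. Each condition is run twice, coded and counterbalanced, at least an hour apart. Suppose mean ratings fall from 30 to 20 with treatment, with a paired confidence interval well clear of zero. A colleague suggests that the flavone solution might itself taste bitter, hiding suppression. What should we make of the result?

The flavone treatment reduces the bitterness of TAF, by 10 scale points or about a third of the original rating.

The colleague's suggestion would matter if ratings had stayed level or risen, because added bitterness could then have concealed a real block. Here the ratings fell. Any bitterness contributed by the flavone is already included in the score of 20, so it would mean that suppression of the drug's own taste is somewhat greater than measured. For masking a medicine, the bitterness of the whole mixture is also what the patient experiences.

The comparison supports this reading. Both test solutions contain the same TAF, Tween and alcohol, and the nose clips limit odor cues. Each person serves as their own control, while coding, counterbalancing and the hour's gap guard against expectation, order effects and carryover. The paired interval makes chance an unlikely explanation.

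Rinsing with 6-methylflavone and including it in the dose therefore gives real but partial masking in these adults, leaving TAF noticeably bitter but less so.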